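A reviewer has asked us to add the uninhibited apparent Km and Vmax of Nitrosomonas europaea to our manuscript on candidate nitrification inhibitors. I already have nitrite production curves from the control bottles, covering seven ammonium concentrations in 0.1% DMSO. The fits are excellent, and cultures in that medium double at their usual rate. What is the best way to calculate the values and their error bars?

Answering the reviewer takes one more experiment, because error bars on those bottles would leave out any bias from DMSO. Your concentration can make both constants roughly 10% to a third too small without changing doubling time or spoiling the fit. N. europaea looks less sensitive than Nitrosospira multiformis, but results elsewhere are mixed, so check your own cells instead of applying a multiplier.

Grow four separate cultures, wash them, and assay half of each in plain medium and half in 0.1% DMSO. Run the pairs together through saturating ammonium at fixed pH and temperature, and obtain a Michaelis–Menten fit for every half.

Send the reviewer the plain-medium means with 95% intervals, calculated as mean ± 3.18 × SD/2, and say whether Km is expressed as free ammonia or total ammonium.

Then apply that interval formula to ln(DMSO value/plain value), once for Km and once for Vmax, and exponentiate the limits. Report these as the solvent effect. Unless both intervals stay inside a margin chosen beforehand, describe your original controls as solvent-specific.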